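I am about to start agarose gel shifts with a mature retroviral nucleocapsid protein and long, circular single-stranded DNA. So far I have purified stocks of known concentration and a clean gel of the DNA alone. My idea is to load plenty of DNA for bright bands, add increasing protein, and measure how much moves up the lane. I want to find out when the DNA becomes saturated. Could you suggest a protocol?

Use little DNA, and look below the free band as well as above it. Mature nucleocapsid can pull each circle into a particle compact enough to migrate faster despite its protein load. Concentrated mixtures encourage these particles to fuse, so upward signal could mostly measure aggregation.

Begin with 1 ng/µL DNA, roughly 3 µM nucleotides, at pH 7.4 with 1 mM magnesium and 100 mM NaCl. Titrate from no protein to one per four nucleotides, allowing 30 minutes at 37 °C. Use a 25 cm, 1% agarose gel in 0.5× TBE, staining after 17–18 hours at 3 V/cm.

Follow the increase in mobility. For HIV-1 NCp7 it peaks near saturation, at one protein per 8–10 nucleotides, but other proteins need their own calibration. Read a discrete slow band as probable coating, and smears or well signal as probable aggregation. Excess protein, linear DNA and too little salt or magnesium all promote the latter.

To verify, dilute both components at a fixed ratio, which should favour the fast band, and check particle size by light scattering.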